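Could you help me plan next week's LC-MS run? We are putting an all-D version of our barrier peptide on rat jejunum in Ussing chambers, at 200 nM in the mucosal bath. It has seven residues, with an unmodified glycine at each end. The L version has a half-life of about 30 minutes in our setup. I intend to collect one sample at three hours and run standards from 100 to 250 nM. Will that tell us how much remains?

Your sample will probably fall below your lowest standard. Glycine has no D form, so brush-border peptidases can still trim both ends, even with D-residues next door.

Provisionally double your L half-life, giving 60 minutes. The fraction remaining is 2^(−t/half-life), with t counted from dosing, so expect about 12%, or 25 nM, at three hours. Halving and doubling that half-life gives a planning range of roughly 3 to 70 nM.

Extend your standards down to 2 nM, and confirm that this level is measurable after quench dilution. Add transitions for products shortened at either end and at both, since the main fragment may differ from the one your L version yields.

The factor of two rests on thin evidence, and results differ between labs, so check it first. Sample a pilot at 0, 20, 40, 60, 90 and 120 minutes, and plot ln(concentration) against time. If the plot is straight, the half-life is −0.693/slope. Make sure fragments rise as the parent falls, because uptake and adsorption also remove peptide.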